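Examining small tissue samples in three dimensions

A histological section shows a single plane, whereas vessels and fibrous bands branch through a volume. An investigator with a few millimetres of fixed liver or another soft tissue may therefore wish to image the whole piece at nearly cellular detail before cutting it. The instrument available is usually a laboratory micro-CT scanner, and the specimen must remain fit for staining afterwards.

Most people first scan an unstained paraffin block. This can reveal cells, given narrow cores, long scans, drift correction and phase retrieval. Success varies between laboratories, however, particularly with liver, so compare a pilot with sections from the same core.

Where wax gives too little contrast, freeze-dry fixed, unstained liver so that air outlines its microanatomy. Scan it dry, then rehydrate and embed it for H&E and immunostaining. Pieces largely retain their architecture but may shrink to about 30% by volume, or two-thirds by length. Evidence is limited, so validate against conventionally processed tissue.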